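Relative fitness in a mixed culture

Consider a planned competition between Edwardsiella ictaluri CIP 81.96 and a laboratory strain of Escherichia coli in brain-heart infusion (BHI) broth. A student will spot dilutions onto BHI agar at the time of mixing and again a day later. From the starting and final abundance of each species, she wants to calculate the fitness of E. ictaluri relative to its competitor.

A fitness estimate needs four sound counts, and plain BHI agar cannot supply two of them, since CIP 81.96 grows on it as uncountable patches. The plates should contain bovine liver catalase at 100 U/mL, which gives this strain discrete colonies. Add the fresh, filter-sterilized enzyme once the autoclaved agar has cooled to 45–50 °C.

Before mixing the species, plate each alone. On catalase agar, the yellowish colonies of CIP 81.96 differ from those of some E. coli strains, but the distinction needs confirming for this partner. Should selective agar prove necessary, compare its recovery with that of nonselective catalase agar. If it falls short, catalase is the first addition to try.

Incubate the competition plates at 30 °C, reading them the next morning and at 48 hours. For each species, the concentration of colony-forming units is the mean count per spot times the dilution factor, divided by the spot volume in millilitres.

With E denoting the E. ictaluri concentration and C that of its competitor, and provided that both populations grow, report relative fitness as W = ln(E final / E initial) / ln(C final / C initial).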